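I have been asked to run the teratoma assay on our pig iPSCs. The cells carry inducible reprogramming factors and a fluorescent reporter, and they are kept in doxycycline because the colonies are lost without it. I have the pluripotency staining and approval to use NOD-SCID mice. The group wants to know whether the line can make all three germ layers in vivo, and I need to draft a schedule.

Above all, I must keep the mice on doxycycline until each tumor is nearly 10 mm across, within our humane limits. My first thought was two weeks on and a month off, but engraftment may not free these cells from their transgenes. A small graft could regress and leave me with a false negative.

So I will supply 2 mg/mL in the water from injection and budget about seven weeks. Perhaps only half the mice will grow tumors, so I need at least six, plus an untreated group followed equally long.

Once a tumor reaches size, I will switch to plain water, measure daily and harvest on day seven. If the diameter halves or drops to 5 mm, I will collect sooner. Alongside histology, I want βIII-tubulin, smooth muscle actin and SOX17 staining, each overlapping the reporter.

These timings have little evidence behind them, so my own measurements must check them. A positive will show three-lineage differentiation after transgene-supported growth, but I cannot call that complete reprogramming.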